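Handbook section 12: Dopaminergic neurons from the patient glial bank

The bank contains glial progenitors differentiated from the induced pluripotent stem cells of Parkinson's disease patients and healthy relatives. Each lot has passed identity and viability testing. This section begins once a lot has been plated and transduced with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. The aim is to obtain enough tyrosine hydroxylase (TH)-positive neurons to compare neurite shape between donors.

1. One day after transduction, add 2 µg/mL doxycycline to the glial medium. Include it in every feed to sustain factor expression.
2. On day 3, change to Neurobasal with B27, because NDiff227 supports TH conversion poorly in these cells. For trophic support, add GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM).
3. Leave out CHIR99021, valproate and the SMAD inhibitors SB431542, LDN193189 and Noggin. CHIR99021 does the most harm, even when given briefly. Steps 2 and 3 together should raise TH efficiency roughly tenfold over conventional NDiff227 with these additives.
4. At day 14, score TH per well and relative to TAU, since total neuron numbers can conceal a poor medium. Stain DDC for identity, and Ki67 and GFAP because unconverted glia keep multiplying.
5. For each new donor, test candidate bases with all additives, all but CHIR99021, and none, in independent batches. The order of the best media remains unsettled.
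6. Feed donor fibroblast conversions separately, because they favor N2-supplemented DMEM/F12:Neurobasal and benefit from CHIR99021.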